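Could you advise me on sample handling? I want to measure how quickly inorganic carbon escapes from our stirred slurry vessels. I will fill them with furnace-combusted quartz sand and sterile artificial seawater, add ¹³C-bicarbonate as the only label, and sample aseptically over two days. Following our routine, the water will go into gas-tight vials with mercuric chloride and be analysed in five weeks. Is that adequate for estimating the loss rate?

Yes, your routine is adequate. Storage becomes a concern when a vial contains labelled organic carbon, whether as substrate, products or cells. With labelled sucrose in seagrass slurries, poisoned samples sometimes give indications of continued metabolism, and ¹³CO₂ formed while they wait would be mistaken for part of the experiment. That kind of work calls for frozen companion samples to establish how much substrate was used.

Your label is bicarbonate, and your sterile vessels contain no community to fix it into organic matter. The samples will therefore hold no labelled material to respire, and a frozen portion would have no substrate to reveal.

Collect an unlabelled sample for the natural background, then take your starting sample once the bicarbonate has mixed through. Dose, seal and mix each vial in the normal way, keeping the sample volume constant. At analysis, acidify and measure both total inorganic carbon and its ¹³C atom fraction. Multiply the concentration by the fraction above background, and fit the decline over time for each vessel. Go ahead with poisoning and storing as planned.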